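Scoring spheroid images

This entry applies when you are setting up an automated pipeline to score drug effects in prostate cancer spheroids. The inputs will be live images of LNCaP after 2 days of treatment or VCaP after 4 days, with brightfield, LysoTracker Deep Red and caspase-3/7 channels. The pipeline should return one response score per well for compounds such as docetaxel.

1. Use spheroids stained after treatment with 20 nM Deep Red for about 8 hours. Consistent loading keeps wells comparable.

2. Outline each whole spheroid and sum its background-subtracted Deep Red intensity. Store the mean separately, because averaging removes the contribution of size.

3. Calculate the score as treated total divided by vehicle total, and treat low scores as responses. A rule that flags bright wells fits LysoTracker's reputation as a damage marker, but here the total decreases with dose and usually tracks ATP.

4. Export area, roundness and caspase signal. A low score alone cannot prove killing, and roundness exposes disrupted spheroids whose area is inflated.

5. Flag diameters above about 450 µm, since these spheroids develop apoptotic cores untreated. Grow smaller ones if the cores hide drug-induced caspase signal.

6. Image one dose-response plate at the planned exposure, then read ATP from its wells. Agreement cannot be assumed for longer treatments or lysosome-acting drugs.

7. Release the pipeline if total signal follows ATP. If their ratio varies with dose, adopt another viability measure and test for senescence or lysosomal effects.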